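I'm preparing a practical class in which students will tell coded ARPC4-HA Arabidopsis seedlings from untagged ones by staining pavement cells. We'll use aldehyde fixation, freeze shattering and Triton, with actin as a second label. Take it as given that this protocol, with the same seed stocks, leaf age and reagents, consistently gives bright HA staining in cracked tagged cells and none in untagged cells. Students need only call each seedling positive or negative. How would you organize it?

What matters is that your exact preparation already gives strong, tag-dependent signal. Ordinarily I would expect ARP2/3 to wash out of shattered pavement cells in detergent, and would have you pre-fix with the crosslinker MBS. But your students need only enough retained complex to distinguish tagged from untagged plants, and you have that. Keep your fixation as it is.

Grow both stocks to the usual age and give each pair of students several coded seedlings, in separate wells. Have them fix, wash, shatter and permeabilize the leaves according to your existing sheet, then apply the antibodies at your normal dilutions. Schedule the sessions around the incubations so that the timings stay the same.

At the microscope, keep one set of acquisition settings for the whole class. Students should find actin-labeled pavement cells first, since uncracked cells stay blank whatever their genotype. They should then switch to the HA channel, call the seedling positive if those cells are bright and negative if they are dark, and record their answers before you reveal the codes.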